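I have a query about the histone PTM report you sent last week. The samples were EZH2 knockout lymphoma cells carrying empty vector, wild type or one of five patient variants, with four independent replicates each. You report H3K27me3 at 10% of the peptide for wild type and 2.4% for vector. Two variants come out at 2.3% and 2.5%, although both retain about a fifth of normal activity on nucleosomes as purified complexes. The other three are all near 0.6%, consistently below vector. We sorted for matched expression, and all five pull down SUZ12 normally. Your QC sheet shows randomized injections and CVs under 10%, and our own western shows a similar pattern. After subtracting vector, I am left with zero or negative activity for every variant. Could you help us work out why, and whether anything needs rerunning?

Nothing needs rerunning. The likeliest explanation is that vector is the wrong baseline: EZH1 can rise after EZH2 knockout and supply much of that 2.4%, and your variants, active or not, probably displace it from SUZ12 and EED. Subtracting vector then removes too much.

If 0.6% is the true floor, a fifth of normal activity predicts 0.6 + 0.2 × (10 − 0.6), or about 2.5%, matching your two partial variants. The other three would be essentially inactive in cells. That agreement is encouraging, although cellular methylation needn't scale linearly with activity.

To test this, run a known catalytically dead EZH2, such as Y731F (check isoform numbering), at matched expression alongside vector and wild type. If it lands near 0.6%, use it as your zero, scoring activity as 100 × (variant − dead)/(wild type − dead). EZH1's role is unproven, so also blot lysates and SUZ12 immunoprecipitates for reduced EZH1, with EZH1 knockdown in vector cells as a fallback. Meanwhile, report the unsubtracted percentages.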